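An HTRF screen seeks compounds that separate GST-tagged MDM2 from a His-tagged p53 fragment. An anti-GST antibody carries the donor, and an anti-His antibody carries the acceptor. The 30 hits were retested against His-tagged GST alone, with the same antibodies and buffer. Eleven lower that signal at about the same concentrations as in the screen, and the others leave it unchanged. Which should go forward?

Signal arises when tagged proteins bring donor and acceptor together, so a compound can lower it through either the proteins or the detection system. A control made from dual-tagged MDM2 would preserve both routes. Real binders might inhibit it, and rejection would have to await a tag-only test.

Here the control is His-GST, which contains neither partner. Inhibition therefore cannot come from binding MDM2 or p53, leaving the tags, antibodies or optics. Because the screen shares these, matching potency points to the same interference. Reject the eleven, and test the other nineteen for direct binding.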